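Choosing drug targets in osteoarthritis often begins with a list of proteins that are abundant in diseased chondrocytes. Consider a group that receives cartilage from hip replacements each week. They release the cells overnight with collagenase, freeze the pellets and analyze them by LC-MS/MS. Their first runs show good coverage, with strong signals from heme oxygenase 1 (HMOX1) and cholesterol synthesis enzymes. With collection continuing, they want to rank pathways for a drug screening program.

The usual approach ranks pathways directly from these pellets, but living chondrocytes remodel their proteome during digestion. HMOX1 can climb around a hundredfold and cholesterol enzymes severalfold, so the leading targets may reflect isolation. Faster digestion with translation inhibitors still allows signaling and protein degradation.

Build the ranking from tissue fixed before digestion. Immerse fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Avoid histology's 4%, which may hinder digestion and extraction. Treat at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight. Strain, wash, lyse in 5% SDS and prepare tryptic peptides on S-Trap columns. The tissue still releases its cells, and data-independent acquisition quantifies about 7,000 proteins.

Before committing to a target, split several specimens and fix one half before digestion, the other afterward. A protein that is high only in the latter probably rose during isolation. Early fixation approximates the native state, but it has not been verified against an undigested proteome, and surface proteins may still be cleaved.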